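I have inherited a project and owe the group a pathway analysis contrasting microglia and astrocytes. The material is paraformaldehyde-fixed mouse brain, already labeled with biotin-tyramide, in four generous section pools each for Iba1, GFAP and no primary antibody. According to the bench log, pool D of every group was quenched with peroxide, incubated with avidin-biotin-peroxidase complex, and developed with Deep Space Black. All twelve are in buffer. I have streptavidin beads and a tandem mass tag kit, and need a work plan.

These data arise when antibody-bound peroxidase fixes biotin covalently onto nearby proteins, which streptavidin later collects for quantification. The D pools carry that same biotin, with avidin and precipitate on top. My instinct is to omit them, but tissue stained this way remains usable after hot SDS lysis. Avidin probably denatures and releases the biotin, though that explanation is untested.

Keeping them matters because pathway analysis depends on the protein statistics beneath it. Going from four replicates to three widens two-group 95% confidence intervals by about 30%, so I would miss modest differences.

1. I will confirm that all pools were biotinylated alike. One stained pool per group means staining is not confounded with cell type.
2. I will sonicate all twelve separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then keep them at 99 °C for a full hour. I cannot assume that gentler lysis would work.
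3. I will clarify the lysates, match protein inputs, reduce and alkylate. After dilution to 2% SDS, I will bind to streptavidin, wash and digest on the beads.
4. Each digest will get its own random channel, with D flagged in my sample sheet.
5. I will inspect total signal before normalization, then see whether each D falls with its own A, B and C in principal component analysis and a clustered heatmap.
6. I will compare log ratios of D to its partners with those among the partners. If D shifts consistently beyond that spread, I will fit staining as a covariate or drop it. Otherwise it counts like any replicate.
7. I will then filter against the no-primary control, contrast Iba1 with GFAP, and test pathways.

The evidence supports only overall similarity, so I will recheck any pathway resting on a few proteins. If these pools share one mouse, I must report them as technical replicates.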